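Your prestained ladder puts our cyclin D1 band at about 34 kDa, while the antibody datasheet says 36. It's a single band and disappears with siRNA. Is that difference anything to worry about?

No, that's nothing to worry about. A single band near the expected size that disappears with siRNA is about as good as routine antibody validation gets, so you can call it cyclin D1 and carry on.

Prestained ladders give only approximate sizes. The attached dye changes how the markers migrate, and their apparent weights shift with the gel and running buffer, so the same ladder can read several kDa differently in Tris-glycine and Bis-Tris systems. A 2 kDa difference here is about 6%, well within normal variation, especially when you're estimating between two marker bands.

The datasheet figure is approximate too, as it usually reflects where the band ran on the supplier's gel. Human cyclin D1 has a calculated mass of about 34 kDa and is commonly reported at 34 to 37 kDa, so there's no reason to suspect degradation or a different isoform.

If you ever need a closer estimate, first check that you're using the ladder's migration chart for your gel and buffer. You could then run an unstained ladder alongside on a 12% gel, reveal it with Ponceau, and plot log molecular weight against migration distance. I wouldn't spend a gel on that just to match the datasheet.

For figures, mark the actual ladder positions and describe the band as approximately 34 kDa. Keep the uncropped siRNA blot with the antibody's lot number, since that answers any reviewer's question about specificity. If you cut membranes, bear in mind that GAPDH runs at about 36 kDa, too close to separate, so vinculin or a total protein stain makes an easier loading control.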